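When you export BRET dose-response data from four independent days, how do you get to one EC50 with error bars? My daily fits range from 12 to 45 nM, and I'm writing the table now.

Fit each day separately, average the four logEC50 values, and calculate the error on that log scale. EC50s are roughly log-normally distributed, so averaging the nanomolar values gives too much weight to the high ones. Your 12 to 45 nM range spans about 0.57 log units, which is unremarkable between days.

Use the same model for each day, normally a four-parameter logistic, and check that both plateaus are defined. Replicate wells only contribute to that day's estimate, so n is 4. Pooling every well into one simple fit usually makes the error look too small.

Convert each EC50 to pEC50, the negative log of the molar value, so 12 nM becomes 7.92 and 45 nM becomes 7.35. Take the mean and SD of all four, and divide the SD by 2 for the SEM. The 95% confidence interval is the mean plus or minus 3.18 times the SEM. To return to nanomolar, raise 10 to the power of (9 minus pEC50) for the mean and each limit. The interval will be asymmetric, as it should be.

In the table, give pEC50 ± SEM alongside the geometric mean EC50 and its interval. A suitable footnote is "Values are from four independent experiments, each fitted separately." Run any statistical comparisons on the pEC50 values too.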